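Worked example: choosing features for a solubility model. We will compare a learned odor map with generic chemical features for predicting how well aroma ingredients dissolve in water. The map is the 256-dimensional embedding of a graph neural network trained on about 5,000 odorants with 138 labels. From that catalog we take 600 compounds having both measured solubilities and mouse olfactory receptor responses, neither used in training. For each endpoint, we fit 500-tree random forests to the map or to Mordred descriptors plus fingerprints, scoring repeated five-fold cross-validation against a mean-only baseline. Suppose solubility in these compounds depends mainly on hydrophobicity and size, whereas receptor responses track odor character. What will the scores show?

A misleading outcome would be one in which both feature sets beat the baseline, yet their ranking arose for an unrelated reason. Cross-validation tests the forests, so the step it cannot inspect is the earlier construction of the map.

One possibility is that the map predicts solubility poorly because the molecules are unfamiliar to the network, making it seem specialized for olfaction. That would require the solubility compounds to lie substantially further from its training chemistry than the receptor compounds. Here they are the same 600 molecules, drawn from the training catalog, so unfamiliarity cannot explain a difference between endpoints.

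Familiarity could instead flatter the map, since the network has seen these compounds' odor labels. However, it saw neither measured endpoint, and carrying odor information over to receptor responses is the transfer being tested. The advantage might shrink for new molecules, but the comparison holds within this catalog.

What remains is the information each representation makes accessible. Mordred supplies calculated logP, molecular weight, polar surface area and related quantities, which are almost exactly the stated determinants of solubility. A forest with 480 training compounds per fold can readily use them. The map should retain some size and polarity information because both bear on odor, but it also draws together similar-smelling molecules, such as homologous esters, whose solubilities differ greatly. That same grouping helps when responses follow odor character.

The scores should therefore show a crossover. Mordred plus fingerprints should predict solubility best, with the map behind but probably well above the mean-only baseline. For receptor responses, the map should lead, by a margin that depends on assay noise. This would reflect real specialization of the map, and the generic features are the appropriate choice for the solubility model.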